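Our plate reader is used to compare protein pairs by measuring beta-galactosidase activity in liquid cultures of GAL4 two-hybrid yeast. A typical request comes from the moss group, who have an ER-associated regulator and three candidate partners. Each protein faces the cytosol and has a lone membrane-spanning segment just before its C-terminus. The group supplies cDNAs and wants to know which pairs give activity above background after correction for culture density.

1. Check the topology first. This entry covers tail-anchored proteins and excludes multipass proteins and luminal interactions.
2. Use complete proteins as the main samples, retaining native stops and fusing GAL4 domains N-terminally. They can signal selectively while anchored. Routine trimming to soluble domains may remove what binding needs, and a sensitive reader cannot recover that loss.
3. Prepare parallel versions ending before the helix. These reveal anchor dependence and serve as a backup.
4. Assay intact, singly trimmed and doubly trimmed pairs in both orientations, because either anchor or fusion arrangement may matter.
5. Measure background with empty vectors and an unrelated ER tail-anchored partner, since soluble partners miss helix stickiness.
6. Blot any trimmed protein that loses activity. If it is expressed, report a requirement for the anchor region, remembering that trimming also relocates it.
7. Check positives by histidine and adenine selection, then by co-localization and reciprocal co-immunoprecipitation in moss, because the evidence behind this practice covers few proteins.
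8. Refer silent pairs for split-ubiquitin testing, as they may still bind.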